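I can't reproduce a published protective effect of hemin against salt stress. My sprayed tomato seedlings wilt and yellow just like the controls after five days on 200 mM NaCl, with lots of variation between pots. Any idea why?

My best bet is that 200 mM NaCl, especially in one dose, is overwhelming a modest protective effect, while uneven salinity between pots hides what remains. I'd work through these in order:

1. The stress is too abrupt or severe. Wilting within hours points to osmotic shock. Raise the salt by 50 mM a day to 100 or 150 mM, aiming for a 30 to 50% growth reduction over 10 to 14 days.

2. The pots are getting different doses. Salt concentrates as the mix dries, so use equal substrate weights and matched seedlings, and water to generous runoff. Measure leachate conductivity in your best and worst pots now. If it tracks the damage, you've found much of your variation.

3. The hemin isn't getting in. It dissolves poorly in water, degrades in light and crosses the cuticle badly. Dissolve it fresh in a little 0.1 M NaOH, dilute, adjust to about pH 7.5 and add 0.02% Tween 20. Spray both leaf surfaces at the end of the day, or apply it to the roots.

4. The timing or dose is off. Protection is usually reported with pretreatment, and high doses can be harmful. Start 24 to 48 hours before salt, trying 1, 5 and 25 µM on roots alongside the published spray dose.

First run a small pilot at 0, 100, 150 and 200 mM NaCl. Then compare hemin with its matched vehicle, with and without your chosen salt level, using eight to ten randomized pots per group and counting each pot as one replicate. Measure shoot dry weight and chlorophyll or electrolyte leakage, since a 15% benefit is easy to miss by eye. Check the paper's cultivar, seedling age and endpoint too, as its protection may have been mainly biochemical.

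If pots remain noisy, switch to aerated half-strength Hoagland solution, where you control both exposures. A tight negative result there would suggest the effect doesn't carry over to your cultivar or conditions.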